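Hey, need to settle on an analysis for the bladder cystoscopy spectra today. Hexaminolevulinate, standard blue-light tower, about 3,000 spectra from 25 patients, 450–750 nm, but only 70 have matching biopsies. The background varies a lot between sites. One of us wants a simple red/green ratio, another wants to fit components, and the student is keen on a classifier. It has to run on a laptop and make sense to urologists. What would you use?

I'd fit components, and report the red/green ratio as a comparator. Fitting handles variable background, needs no biopsy labels, runs in seconds and gives urologists one PpIX score. With 70 biopsies from 25 patients, a classifier would probably overfit, and you couldn't validate it convincingly.

1. Subtract darks, correct for spectral response and exposure, and reject saturated or very weak spectra using rules set before looking at histology.
2. Fit about 600 to 720 nm, which avoids reflected blue light and the strongest haemoglobin bands. Use a measured PpIX spectrum, a photoproduct band near 670 nm and a straight background whose slope can take either sign. Autofluorescence falls across this window, but if your tower uses a filtered lamp, leaked light can make the background rise at some sites.
3. Inspect residuals across all 3,000 spectra, and check for leakage on clean PTFE. Add curvature or that leakage spectrum only if systematic structure remains. A peak near 620 nm suggests other porphyrins, possibly from urine. Flag PpIX amplitudes that lie within their fit uncertainty of zero, but keep them in the analysis.
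4. Define the primary score now. I'd use PpIX amplitude divided by fitted background over the same window, which largely cancels distance and lamp power. If leakage is substantial, divide by the 500 to 550 nm autofluorescence instead, or glare will lower the score. Report raw amplitude too, because tumours lose autofluorescence, so the score isn't a concentration.
5. Average repeats to one value per biopsy site. Plot scores by histology, showing inflammation separately because it is a common false positive. Report the area under the ROC curve with confidence intervals bootstrapped by patient, and test any threshold by leaving out one patient at a time. Don't count unbiopsied sites as benign.

For the ratio, use roughly 625 to 645 nm over 500 to 550 nm. It is sensitive to blood and fluorescent urine, but if it performs about as well, it is the easier one to take into the clinic. The student could try penalised logistic regression on two or three fitted features as an exploratory analysis, again split by patient.

For the urologists, show one benign and one malignant spectrum with the PpIX contribution shaded, beside the histology dot plot.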